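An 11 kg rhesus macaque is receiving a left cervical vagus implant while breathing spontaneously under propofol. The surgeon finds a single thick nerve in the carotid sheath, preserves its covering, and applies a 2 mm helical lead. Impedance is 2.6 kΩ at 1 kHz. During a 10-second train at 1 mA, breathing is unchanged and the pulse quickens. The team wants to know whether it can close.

A quickening pulse, with only one nerve identified, suggests that the cuff also holds the sympathetic trunk.

**Why is the impedance insufficient reassurance?** It cannot identify the enclosed tissue. The macaque trunk usually accompanies the vagus and may fuse with it, so an intact covering can hide both.

**What should the surgeon do?** The surgeon should remove the coils and examine about 3 cm under magnification. Any shared adventitia or epineurium is opened delicately, and the nerves are separated with fascicles preserved. Both contacts and then the anchor are replaced with the trunk outside.

**How should the team retest?** Breathing takes about 15 seconds to respond, so trains should last 30 seconds, flanked by at least 30 seconds of rest. Use biphasic pulses at 30 Hz and 100 µs per phase, ascending from 0.2 mA. Calculate 100 × (rate − baseline) / baseline and seek repeatable respiratory slowing beyond 20% with little cardiac change. The tachycardia sign is thinly documented, and its disappearance does not prove purely vagal stimulation.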